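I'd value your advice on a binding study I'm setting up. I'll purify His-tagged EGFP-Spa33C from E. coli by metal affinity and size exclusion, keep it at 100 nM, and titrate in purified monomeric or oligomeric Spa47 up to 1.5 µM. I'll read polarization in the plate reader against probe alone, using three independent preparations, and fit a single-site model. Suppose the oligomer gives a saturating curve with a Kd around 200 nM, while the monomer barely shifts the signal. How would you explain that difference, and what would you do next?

Let's start with what polarization sees, which is tumbling. Could the monomer bind just as well but be too small to register? Our probe is about 38 kDa, rising to about 85 kDa with one Spa47 and 180 kDa with a trimer. With an EGFP lifetime near 2.7 ns, the Perrin equation gives rough anisotropies of 0.33, 0.36 and 0.38. The window is narrow, but it flattens with size, so a bound monomer should give around two thirds of the oligomer's shift. A floppy linker would shrink both responses. To hide only the monomer, we would need quite different EGFP mobility in the two complexes, which is possible but less likely.

Could the oligomer's signal be scattered light? That should keep climbing with concentration, whereas our curve saturates, and Spa47-only wells will check it cheaply.

So we would read this as Spa33C binding preferentially to oligomeric Spa47, probably at a surface spanning subunits or in a conformation favored by assembly. Monomer binding is probably much weaker, with a Kd above our 1.5 µM range, though not necessarily absent.

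Next, we would fit with the quadratic binding equation, since 100 nM probe makes a hyperbolic 200 nM closer to 150 nM, and state whether concentrations count subunits or oligomers. We would then compete with unlabeled Spa33C and titrate EGFP alone to confirm that Spa33C carries the interaction. Finally, we could put a number on the monomer's affinity by SPR or ITC and test whether Spa33C changes each form's ATPase activity.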